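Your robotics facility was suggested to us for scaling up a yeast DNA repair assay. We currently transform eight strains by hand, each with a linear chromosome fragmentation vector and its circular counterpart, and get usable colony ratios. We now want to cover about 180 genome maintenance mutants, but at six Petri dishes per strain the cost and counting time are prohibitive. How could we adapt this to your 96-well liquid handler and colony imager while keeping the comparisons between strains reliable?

I'd transform in 96-well format, replace the dishes with spotted dilutions on rectangular plates, and retest hits by hand. Start with your eight strains, in scattered positions on two separate days, to check that we reproduce your ratios.

Include a plain CEN/ARS plasmid with the same marker in that pilot, and use it as the circle for the screen. Your current circle presumably retains the telomere seed, and such plasmids can give no colonies in pif1-m2. Whether other telomere mutants share the problem is uncertain, so try a few with both circles. Ratios normalized to different plasmids can't be pooled, so remeasure wild type too.

Grow cultures to log phase in deep wells, grouping slow growers, and split each between linear and circular DNA on the same plate. Starting conditions would be about 1 ml of culture per reaction, 300 to 500 ng linear or 50 ng circular DNA, and lithium acetate/PEG with 30 to 40 minutes at 42°C. Use one DNA batch throughout, and pipette PEG slowly with wide-bore tips.

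Spot 5 to 10 µl of three fivefold dilutions onto well-dried agar, aiming for 10 to 30 colonies per spot, and image daily before they merge. Replicate spots should total about 100 colonies. If linear yields are too low, spread whole reactions in six-well plates instead.

Include several wild types and a rad52 control on every plate, and run three independent cultures with positions shuffled. That is roughly 15 transformation plates. Compare log ratios with wild type on the same plate, treating zero linear counts as upper limits.

Always inspect the circular counts separately, because mutants that maintain that plasmid poorly can look falsely proficient. Could you send your protocol and typical raw counts?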